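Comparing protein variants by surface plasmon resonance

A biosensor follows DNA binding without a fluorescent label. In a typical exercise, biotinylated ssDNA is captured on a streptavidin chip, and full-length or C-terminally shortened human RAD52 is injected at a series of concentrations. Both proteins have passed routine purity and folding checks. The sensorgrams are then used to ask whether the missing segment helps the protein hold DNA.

Establish the ring form of each sample before injecting it, and compare like forms, ideally open with open. Recombinant RAD52 may be a mixture of open and closed rings, with closed rings binding ssDNA around ten times less tightly and failing to respond to RPA. Shortening the C terminus can raise the closed share. The sensor sums whatever binds, so a changed mixture can resemble a lost DNA contact. SDS-PAGE, intact mass and circular dichroism give no warning.

Resolve each protein by high-resolution cation exchange, with 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 and reductant. Hold the gradient at the first peak for five column volumes, then resume. The earlier peak should be open, which must be verified by electron microscopy class averaging. This check matters because laboratories disagree, and some preparations are entirely closed.

Gel-filter the pools separately and inject equal nominal ring concentrations, allowing ten subunits per open ring and eleven per closed ring. A difference that disappears implicates ring opening, whereas one that survives between open pools supports an additional role.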